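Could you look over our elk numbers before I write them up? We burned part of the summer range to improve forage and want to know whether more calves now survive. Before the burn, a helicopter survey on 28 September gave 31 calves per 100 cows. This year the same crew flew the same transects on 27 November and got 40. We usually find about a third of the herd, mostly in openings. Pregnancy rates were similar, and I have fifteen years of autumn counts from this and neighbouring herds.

Deal with the 60 days between flights first. Although calves die throughout autumn, the counted ratio can climb, possibly because mothers join visible groups later than other cows. Identical transects would not prevent that.

Using your archive, fit ratio = intercept + b × day of year + c × year, with a random intercept for herd, treating periods of growth and decline separately. Plot date against year too, because steadily later flights would make their effects inseparable.

Then move this year's count to 28 September. It becomes 40 − 60b, so your gain is 9 − 60b. A slope of just 0.15 calves per 100 cows per day would erase it. Recalculate at both confidence limits of b, significant or not, and include both flights' sampling error. If zero remains plausible, write that improved survival is not established.

In caribou, two months might add anything from a few to about twenty calves per 100 cows, or subtract a little. That evidence is regional and observational, so let your own records set the slope for elk.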